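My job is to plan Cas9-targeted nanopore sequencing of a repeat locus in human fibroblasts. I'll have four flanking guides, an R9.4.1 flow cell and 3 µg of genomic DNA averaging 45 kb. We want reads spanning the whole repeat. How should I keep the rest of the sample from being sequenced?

Phosphatase is the usual choice, which means treating a partly disabled background as silent. Leftover activity can matter if there is enough of it. Cells given the inhibitor CK-666 in serum, for example, keep much of the branched actin that it's meant to remove.

The leftover here would be 3′ hydroxyls. In amplified cDNA, these apparently take up adapters and leave over half the pores unproductive, which is why that material gets terminal transferase and ddGTP first. But that takes a great many ends. Mine come to 3 × 3 µg ÷ 45 kb, or 0.2 pmol, a thirtieth of what the same mass of 1.5 kb cDNA would have. Long DNA like this is what the standard protocol was designed for.

So I'll use dephosphorylation alone, for 30 minutes at 37 °C, and inactivate for five minutes at 80 °C. Then I'll cut, dA-tail and ligate as usual.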